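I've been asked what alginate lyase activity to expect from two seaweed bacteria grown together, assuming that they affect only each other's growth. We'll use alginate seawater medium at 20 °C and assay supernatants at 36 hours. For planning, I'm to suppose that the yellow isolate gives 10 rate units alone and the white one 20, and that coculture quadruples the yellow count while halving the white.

Four times 10 plus half of 20 makes 50, but that uses one point per organism to predict its output at another abundance. One point can't tell me whether I'm on a rising slope or a flat stretch. On a flat stretch, gaining cells adds almost nothing and losing some costs almost nothing.

Starch-degrading soil bacteria can show such plateaus, which is reason to check these lyases, though no proof. If both isolates stay saturated, I should expect about 30, and a forecast of 50 would make that look like inhibition. If only the white one does, I'd get about 60 and imagine stimulation. If only the yellow does, I'd get about 20. None of these needs any interaction beyond growth.

So I can't get a trustworthy number by multiplying per-cell output by abundance. I need each isolate's own activity-versus-density curve, reaching four times the usual count for yellow and down to half for white, at fixed starting alginate and 36 hours. Enzyme-free spent medium from white may push yellow high enough. I'll compare saturating and proportional fits, and confirm that the supernatants' rates add, because lyases with different preferences can assist each other. If they add, I'll quote the sum of the curves at the coculture counts, with the plain sum of 30 as the benchmark.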